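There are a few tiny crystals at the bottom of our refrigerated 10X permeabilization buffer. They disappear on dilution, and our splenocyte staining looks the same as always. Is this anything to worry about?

No, that's normal. Concentrated permeabilization buffers often form a little precipitate in the cold, and since yours dissolves on dilution and your staining is unchanged, you can keep using the bottle.

Let it reach room temperature and swirl before pipetting so that you take an even sample, then make your 1X as usual and return the stock to the fridge. I'd only replace it if you see growth or the staining starts to weaken.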